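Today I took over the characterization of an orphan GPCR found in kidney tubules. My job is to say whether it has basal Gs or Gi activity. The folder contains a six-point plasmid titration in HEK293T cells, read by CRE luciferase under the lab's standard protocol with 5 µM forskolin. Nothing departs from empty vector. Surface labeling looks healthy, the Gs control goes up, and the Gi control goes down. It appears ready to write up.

Every well received the same forskolin concentration. That gives me just one view of a net signal, at a background where simultaneous Gs and Gi activity could cancel. The controls prove that the reporter can move, but they cannot tell me whether my receptor pushes it both ways. Nor can the titration, since both pushes grow with expression.

I will calibrate forskolin, then lay out the plasmid series three times, starting from 0, 5 and 50 µM. Each value gets divided by its vector counterpart, with cells, total DNA and treatment held equal. If both pathways operate, I may see a rise turn into a fall as forskolin increases. The evidence for that reversal is thin, so I also want direct separation.

With Gi/o uncoupled by pertussis toxin at 5 µM, a dose-dependent rise would indicate Gs. With Gαs/olf knocked out, suppression absent from parental cells would indicate Gi. Knockout can sharply weaken the forskolin response, so both control receptors come along. I will confirm any coupling by dissociation BRET. Today's entry reads "no net effect under the standard condition."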